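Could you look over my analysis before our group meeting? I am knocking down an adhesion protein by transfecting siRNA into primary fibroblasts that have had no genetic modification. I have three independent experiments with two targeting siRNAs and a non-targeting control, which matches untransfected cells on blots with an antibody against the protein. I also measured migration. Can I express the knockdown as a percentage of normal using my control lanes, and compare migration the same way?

Yes, go ahead. A control can misrepresent normal expression when a regulatory cassette has been inserted into the gene, since the insertion alone may move the starting level. Your fibroblasts retain their original locus, and your control matches untransfected cells, so that concern does not apply.

Correct each band for loading, then calculate depletion as 100 × (1 − targeting / non-targeting) within each experiment. Show the two siRNAs separately, with confidence intervals. Compare migration against the same non-targeting control, and look for agreement between the siRNAs.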